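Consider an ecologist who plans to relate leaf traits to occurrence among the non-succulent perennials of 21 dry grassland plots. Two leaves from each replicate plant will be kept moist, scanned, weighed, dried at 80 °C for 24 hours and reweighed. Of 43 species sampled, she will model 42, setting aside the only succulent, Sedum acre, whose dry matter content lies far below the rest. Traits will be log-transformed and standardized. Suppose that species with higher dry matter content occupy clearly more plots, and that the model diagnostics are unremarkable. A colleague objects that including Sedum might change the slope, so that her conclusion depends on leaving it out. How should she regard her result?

The colleague's objection can be given a rough size. Ordinary grassland perennials might centre on 280 mg/g dry matter, with a standard deviation of about 0.25 on the natural log scale. A Sedum at roughly 80 mg/g would lie five standard deviations below them. Its squared distance, about 25, compares with about 41 for all the other species combined, so it would carry nearly 40% of the weight in a simple regression slope. With average occupancy it could flatten that slope by over a third, and by more if it were widespread.

Including it could therefore change the number, but that would undermine her conclusion only if Sedum belonged to the population being described. Her question concerns non-succulent perennials. In those plants, high dry matter content generally reflects tough, durable tissue. Sedum has a low value because it stores water, and it tolerates drought by a different route. Its exclusion follows from the scope of the study, and the slope among the other 42 species is supported by their own data, with no diagnostic sign that a few points drive it.

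Incomplete drying is another conceivable distortion, since retained water inflates dry matter content. However, thin leaves holding tens to hundreds of milligrams of water lose nearly all of it within hours at 80 °C, well inside the 24 allowed. Residual moisture of a percent or two would be trivial beside roughly twofold differences between species. The leaves most likely to dry slowly are those of the succulent already set aside.

She should regard the result as a sound association: among the non-succulent perennials sampled in these grasslands, species with higher dry matter content occupy more plots. She should state the exclusion and its biological reason, and make no claim about succulents. A supplementary fit with Sedum, on the same standardization, would show its influence, but a different slope there would not overturn her finding.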